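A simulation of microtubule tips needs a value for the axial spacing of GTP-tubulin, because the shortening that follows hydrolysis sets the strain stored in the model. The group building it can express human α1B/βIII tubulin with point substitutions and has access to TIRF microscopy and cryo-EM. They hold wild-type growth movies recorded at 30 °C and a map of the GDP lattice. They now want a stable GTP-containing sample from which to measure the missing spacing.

Most people would first try pure αE254Q, the gentlest change that disables the catalytic glutamate. It retains GTP, resists catastrophe and binds EB3 uniformly.

Consider, though, where the spacing comes from. A reconstruction averages many interfaces between dimers, and residue 254 lies at every one. Averaging cannot remove a perturbation they all share, and the lattice probably amplifies it. Pure Q accordingly assembles too readily, curves and probably gives only half the cap's expansion. Pure αE254N errs differently, with slow growth and segmented EB3 binding.

If repetition is the trouble, mixing should relieve it. Since curvature returns above about 30% Q, keep Q in the minority, starting with 2 µM Q, 8 µM N and 1 mM GTP. The remaining steps follow.

1. One adjustable ratio needs one native benchmark, and growth speed supplies it. Grow seeded microtubules at fixed total tubulin with about 40 nM fluorescent EB3, covering 5–30% Q closely, both pure mutants and matched recombinant wild type.
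2. Speed saturates with Q fraction f, so fit v = v₀ + A[1 − exp(−f/b)]. The match is f = −b·ln[1 − (vWT − v₀)/A], provided growth is straight and decoration uniform.
3. Speed reflects both gain and loss, so vary concentration and fit v = (8 nm/13)(kon·C − koff). Expect kon near 4 per µM per second.
4. A tuned match needs independent support. Check for wild-type persistence length, mostly 13 protofilaments without glycerol, and a wild-type slope of inverse time to 10% of maximum turbidity against concentration.
5. Incorporation may differ from input, so compare pellets with known mixtures by mass spectrometry.
6. EB3 reshapes the lattice, so reconstruct undecorated, 13-protofilament microtubules without symmetrization. Expect spacing about 2% above GDP.

Label this parameter as a mimic's value. No high-resolution native cap structure exists, and the mixture binds EB3 roughly three times too tightly. Retitrate if isotype, species or buffer changes.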